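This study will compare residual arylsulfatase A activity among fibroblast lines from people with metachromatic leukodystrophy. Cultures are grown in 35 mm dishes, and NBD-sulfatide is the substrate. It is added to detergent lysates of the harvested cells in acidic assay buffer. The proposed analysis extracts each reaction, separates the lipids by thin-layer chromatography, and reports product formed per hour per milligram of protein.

The cells are lysed before they meet the substrate. With living cultures, albumin delivers anionic sulfatide relatively poorly and fluorescent products escape, which calls for FuGENE HD loading and analysis of the chase medium. Here there is no plasma membrane to cross, and every product remains in the tube. The analysis will therefore proceed as proposed. We will extract whole reactions, quantify product against NBD standards, subtract a blank without lysate, and divide by incubation time and protein, keeping both within the linear range.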